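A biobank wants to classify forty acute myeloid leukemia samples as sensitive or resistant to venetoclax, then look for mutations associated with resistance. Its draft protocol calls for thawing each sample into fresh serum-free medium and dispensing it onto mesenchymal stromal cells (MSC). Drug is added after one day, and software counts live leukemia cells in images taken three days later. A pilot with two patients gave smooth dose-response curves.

**1. How could this protocol distort the mutation analysis?**

Primary leukemia cells arriving in fresh medium can detach the MSC layer. The resulting mixed clumps cannot be segmented, so unreliable potency estimates may put patients in the wrong class.

**2. What should change, despite the good pilot?**

Every sample should be suspended in MSC-conditioned medium, because even aliquots from one patient behave differently. Rinse separate MSC dishes at about 70% confluence and incubate them in serum-free screening medium for three days. On thawing day, centrifuge that medium and use the undiluted supernatant immediately. Leave the existing medium in each well and gently add half its volume of suspension, making one third conditioned medium.

**3. What must be checked before classifying patients?**

Inspect cocultures for holes and clumps before dosing and at readout, and repeat strongly detached screens. Stroma-only controls will miss the problem. The size of the benefit is uncertain, so run several samples in both media. Wherever both layers hold, potencies should agree as closely as independent repeats do.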